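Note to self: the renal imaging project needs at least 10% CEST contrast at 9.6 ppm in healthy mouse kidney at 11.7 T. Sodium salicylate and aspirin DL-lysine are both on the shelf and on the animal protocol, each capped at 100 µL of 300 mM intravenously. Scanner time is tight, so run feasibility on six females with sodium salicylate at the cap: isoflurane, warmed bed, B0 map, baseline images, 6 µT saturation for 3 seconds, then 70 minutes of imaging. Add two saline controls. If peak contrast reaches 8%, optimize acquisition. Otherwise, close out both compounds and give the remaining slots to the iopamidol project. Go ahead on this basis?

The capped dose is 30 µmol, or about 1.5 mmol/kg in a 20 g mouse, so millimolar renal concentrations are plausible. At 11.7 T, 9.6 ppm lies far from water, and 6 µT for 3 seconds is reasonable for salicylate's exchanging phenolic proton. The B0 map addresses frequency errors, the warmed bed stabilizes exchange, and baselines and saline controls expose drift. A low reading would therefore probably be a true result for sodium salicylate.

The difficulty is that this result would also eliminate a compound that was never injected. That seems economical because aspirin has no free phenolic proton and must be hydrolyzed to salicylate to give the signal. At equal molar doses, it cannot supply more salicylate overall. However, contrast depends on the concentration in the kidney at a given moment, and the total dose does not fix that.

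Salicylate binds albumin, undergoes pH-dependent tubular reabsorption and clears slowly at high doses, so much of it may remain outside the kidney throughout the scan. Aspirin DL-lysine begins with different protein binding and renal handling, hydrolyzes well within 70 minutes, and brings a lysine load that could alter tubular function. These differences do not establish that it will perform better, but they prevent sodium salicylate from serving as its upper bound. Six technically clean scans could all show 4%, and the project could close with a workable agent still on the shelf.

Testing both requires no additional approval or scanner slots. Three animals per compound give a less precise mean, but the 8% threshold already leaves some margin below the 10% goal, and the first three aspirin animals inform the closure decision more than the last three salicylate animals would.

Go ahead with the six females split into three per compound, interleaved at the capped dose, keeping the same acquisition and both saline controls. If either compound reaches 8%, optimize with the better one. Release the remaining slots to iopamidol only if both fall short.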